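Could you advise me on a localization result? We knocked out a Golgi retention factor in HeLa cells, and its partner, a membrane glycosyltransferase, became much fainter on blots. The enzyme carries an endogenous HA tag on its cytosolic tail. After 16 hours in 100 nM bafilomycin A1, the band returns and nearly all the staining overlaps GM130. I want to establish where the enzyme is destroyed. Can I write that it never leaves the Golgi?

Not yet. Prolonged bafilomycin appears to block Golgi exit, so it can strand an enzyme that normally reaches lysosomes.

Omit the drug and split both wild-type and knockout cultures. Leave half untreated, and give half E64d, leupeptin and pepstatin A for 24 hours. Isolate lysosomes, check for Golgi contamination, and blot for HA, normalizing to LAMP1. Use long exposures to find small fragments that staining can miss.

Extra enzyme and fragments in knockout lysosomes support delivery. Digestion may conceal that excess until proteases are inhibited, and even then a negative result is inconclusive.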